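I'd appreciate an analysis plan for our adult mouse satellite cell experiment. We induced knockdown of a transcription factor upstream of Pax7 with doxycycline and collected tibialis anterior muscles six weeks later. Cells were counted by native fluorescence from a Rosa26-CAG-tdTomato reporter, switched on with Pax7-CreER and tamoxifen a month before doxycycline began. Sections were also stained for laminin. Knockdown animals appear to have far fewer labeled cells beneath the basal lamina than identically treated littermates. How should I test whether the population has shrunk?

Most people would count both groups with the same settings and compare the animals, and that is the right plan here.

Such counts can mislead when a manipulation lowers the very marker used to find the cells. With a PAX7 antibody, dim survivors might escape detection while littermates stained well. Your label, however, was permanently activated before knockdown and is driven by a constitutive promoter. A cell that turns down Pax7 stays red, so you have no reason to develop a more sensitive stain.

Code the slides and sample matching levels of each muscle. Count tdTomato-positive mononuclear cells beneath the basal lamina, excluding labeled fibers. For each mouse, divide total cells by total fibers examined and multiply by 100. Compare the groups with the mouse as the unit, for example by Welch's t-test, and give the difference with its confidence interval.

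If the decrease holds, report a smaller labeled satellite cell population. Whether those cells died or fused into fibers is a separate question.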